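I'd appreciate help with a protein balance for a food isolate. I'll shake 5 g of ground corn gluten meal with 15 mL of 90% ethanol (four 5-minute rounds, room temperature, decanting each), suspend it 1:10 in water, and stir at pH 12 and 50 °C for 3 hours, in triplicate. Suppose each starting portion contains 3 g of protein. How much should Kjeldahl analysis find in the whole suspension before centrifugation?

Let's follow the 3 g. Kjeldahl counts dissolved and undissolved protein alike, so only nitrogen that leaves the vessel matters, and we have two exits.

The first is the decanted ethanol. Roughly 60% of corn gluten protein is zein, and its main form, alpha-zein, dissolves well in 90% ethanol, putting about 1.5 g at risk. Would the solvent saturate? At 15 mL per round, even that whole amount makes only a 2.5% solution overall, well below its solubility. Time is the real limit, since twenty minutes at room temperature won't fully extract heat-dried meal. If we remove a third to two-thirds, we lose roughly 0.5–1 g.

The second is ammonia from deamidation at pH 12. Amides hold roughly a sixth of the nitrogen, but only some will hydrolyze in three hours, and only some of that ammonia will escape. We would probably lose the equivalent of 0.1 g or less.

So we should expect roughly 2–2.5 g in the whole suspension, rather than 3 g, depending on grind and drying history. To close the balance, we should evaporate the pooled washes, measure their nitrogen, and use the washed meal's protein as the basis for alkaline extraction yield.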